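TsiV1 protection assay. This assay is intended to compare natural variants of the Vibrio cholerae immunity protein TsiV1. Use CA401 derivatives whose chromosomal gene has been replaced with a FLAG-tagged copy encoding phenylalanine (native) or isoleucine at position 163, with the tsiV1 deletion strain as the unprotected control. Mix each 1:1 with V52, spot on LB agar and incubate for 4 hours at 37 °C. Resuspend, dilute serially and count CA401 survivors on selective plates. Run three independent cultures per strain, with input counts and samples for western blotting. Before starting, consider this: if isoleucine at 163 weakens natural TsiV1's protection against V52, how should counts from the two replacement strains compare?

I start from what the counts measure. V52 injects the lipase effector TseL through its type VI secretion system, and TsiV1 neutralises it in the recipient. Weaker protection should mean more killing, and four hours of contact on agar at 37 °C gives ample opportunity for that.

Could V52's other effectors kill both strains so thoroughly that the difference disappears? That would require CA401 to lack effective immunity to VasX or VgrG-3. However, V52 and classical strains such as CA401 carry compatible effector and immunity sets, and these replacements leave the other immunity genes in place. I'd expect survival to depend mainly on TsiV1.

I also wonder whether the tagged copies represent the natural proteins. Strong overexpression could hide a partial defect, but these are single copies at the native locus. The tag could interfere with export or binding, yet it is small and shared by both variants, so it would have to nearly abolish protection or affect one variant selectively to mislead me. Nothing given suggests that, and a serious loss would show up as the phenylalanine strain surviving little better than the deletion. The western blots will help indicate whether any defect reflects lower protein abundance.

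So, if isoleucine weakens protection, I expect fewer CA401 survivors from the isoleucine strain than from the phenylalanine strain after normalising to input. Its counts should lie between those of the phenylalanine and deletion strains, approaching the deletion if the defect is severe. The assay is suitable as planned.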